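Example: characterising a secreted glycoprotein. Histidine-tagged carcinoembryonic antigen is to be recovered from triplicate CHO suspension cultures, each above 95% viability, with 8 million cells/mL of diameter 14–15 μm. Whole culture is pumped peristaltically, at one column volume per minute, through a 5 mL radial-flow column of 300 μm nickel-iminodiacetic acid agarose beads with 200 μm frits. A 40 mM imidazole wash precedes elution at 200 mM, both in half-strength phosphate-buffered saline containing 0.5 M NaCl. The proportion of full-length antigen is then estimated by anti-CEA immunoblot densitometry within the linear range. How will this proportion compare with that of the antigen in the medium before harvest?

Large-bead columns capture secreted protein while cells pass between the beads. Packed 300 μm beads leave openings of roughly 45 μm at their narrowest, about three cell diameters, and the frit pores are wider still. Could passage rupture enough cells to release damaging proteases? Flow is gentle, cells spend under a minute in the bed, and viability is high, so little lysis is expected. Anything released is diluted and largely washed away, leaving little opportunity to cleave this heavily glycosylated protein. The imidazole steps are also mild.

The full-length proportion should therefore closely match that in the medium, within densitometric error, although any pre-existing fragments lacking the tag will be lost.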